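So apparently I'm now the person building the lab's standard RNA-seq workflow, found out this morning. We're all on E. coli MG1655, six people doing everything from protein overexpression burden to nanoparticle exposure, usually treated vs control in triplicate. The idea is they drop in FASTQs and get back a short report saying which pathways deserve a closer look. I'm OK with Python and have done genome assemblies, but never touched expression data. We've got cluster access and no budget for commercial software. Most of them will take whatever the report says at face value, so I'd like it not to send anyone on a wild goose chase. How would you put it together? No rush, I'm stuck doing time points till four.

I'd build a small Snakemake pipeline with pinned software versions, taking FASTQs and a sample sheet listing condition, batch and harvest OD.

1. Trim with fastp, align to NC_000913.3 with Bowtie2 and count with featureCounts, checking strandedness and using b-numbers as identifiers.
2. Start the report with MultiQC and PCA. Flag outliers, high rRNA and libraries below roughly two million mRNA counts.
3. Remove rRNA and tRNA genes, then run DESeq2, including batch where applicable. PyDESeq2 is fine if you prefer Python. Require three biological replicates.
4. Run fgsea or GSEApy on Wald statistics, using KEGG pathways and RegulonDB regulons of about 10 to 300 genes.
5. Report at most ten sets at FDR below 0.05, merging overlaps and showing the driving genes and fold changes. Allow the report to say nothing convincing was found.

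To prevent wild goose chases, flag hits driven by one operon, since those genes aren't independent evidence. Also label ribosomal, flagellar and RpoS shifts as possible growth effects.

Habitually variable genes can bury tightly constrained pathways, so estimate each gene's plasticity (standard deviation of log expression, corrected for its mean) from iModulonDB's MG1655 compendium. When plenty of genes are significant and their fold changes track plasticity, regress it out by LOESS, separately for up and down genes, and rerun enrichment. This may not beat Wald ranking, so show both and confirm new hits independently.

Have everyone harvest at matched growth phase with proper controls, such as induced empty vector or nanoparticle dispersant. Add plasmids to the reference for overexpression runs, because the transgene can swallow many reads.

Before release, test a public dataset with a known answer, such as peroxide inducing OxyR targets, and a control-versus-control comparison, which should yield little.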